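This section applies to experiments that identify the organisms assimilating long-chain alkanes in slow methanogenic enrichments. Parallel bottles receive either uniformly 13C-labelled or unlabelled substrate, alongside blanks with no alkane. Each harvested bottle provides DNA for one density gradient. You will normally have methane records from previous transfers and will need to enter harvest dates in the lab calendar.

1. Read T, the time to your target conversion, from the unlabelled records, and reserve incubator space for 2T. Labelled cultures can need an extra month or two despite the small ordinary isotope effect.
2. Wherever possible, follow methane and harvest each treatment as it reaches the target. A common date risks scant heavy DNA and mismatched growth stages.
3. Without monitoring, take single unlabelled bottles at 0.9T, T and 1.15T, and single labelled bottles at 1.05T, 1.4T and 1.7T. The wider labelled series covers both normal and delayed growth.
4. Before extraction, divide blank-corrected methane by theoretical yield (12.25 mol per mol for hexadecane). Pair bottles on this value, because age is a poor guide to progress.
5. Require candidates to be enriched in heavy fractions over the paired control. Be wary of plateau bottles, where cross-feeding spreads label.
6. Replace these multipliers with your own labelled timings when you have them. Evidence for the delay is limited and does not cover every substrate. If your two curves coincide, use one date.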